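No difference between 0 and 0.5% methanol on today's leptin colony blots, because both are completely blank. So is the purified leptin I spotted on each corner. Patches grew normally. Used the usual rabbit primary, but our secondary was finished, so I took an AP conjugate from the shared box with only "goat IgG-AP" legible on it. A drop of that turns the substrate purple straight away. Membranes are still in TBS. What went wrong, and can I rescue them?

The borrowed conjugate probably doesn't recognise rabbit IgG. It could be goat anti-mouse, or even anti-goat. Blank leptin spots point to failed detection, and the purple drop only proves that the enzyme and substrate work, so induction is still untested.

The membranes should be rescuable:

- Keep them in TBS at 4 °C until you have a labelled anti-rabbit AP.
- Wash in TBST, reblock for 30 minutes, and add that secondary for an hour, typically at 1:5,000. The primary should still be bound.
- Wash three times for five minutes and develop.

To confirm first, spot rabbit primary on two nitrocellulose scraps, block, and probe one with each conjugate. If only the new one works, that's your answer. If both work, reprobe with fresh primary alongside a fresh leptin spot.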